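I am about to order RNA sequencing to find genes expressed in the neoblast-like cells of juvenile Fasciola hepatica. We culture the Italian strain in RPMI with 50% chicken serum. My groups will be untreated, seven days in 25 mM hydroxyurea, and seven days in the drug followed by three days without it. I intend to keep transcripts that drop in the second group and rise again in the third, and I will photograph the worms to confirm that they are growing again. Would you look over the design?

Your third group comes only three days after a full week at 25 mM. Such worms are growing again but still have few EdU-labelled nuclei, so your photographs would be falsely reassuring and your filter could reject real neoblast genes.

I would begin with worms cultured with and without 50% chicken serum. Confirm that serum raises *nanos* and *ago-2* at four days and gives several times more labelled nuclei after seven days in EdU. Then shortlist the genes that are higher with serum. This works as a screen, although it has not been shown to beat hydroxyurea, and residual proliferation without serum may hide some genes.

Serum withdrawal also halts growth generally, so test each candidate by in situ hybridisation against a 24-hour EdU pulse. Longer labelling can include differentiated progeny.

If you keep a drug arm, check pulse labelling and both markers against age-matched controls at the end of treatment and three and seven days later. Unless labelling and markers both return, remove the rebound rule and sequence the serum comparison first.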